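An unused off switch can kill a yeast cell. When the cell depends on one weakened enzyme, merely fitting that enzyme with a tag for later destruction can be fatal, probably because it lowers the remaining activity too far.

Microbiologists meet something similar when they attach a reporter enzyme to follow bacterial proteins into host cells. Attached at the wrong end, it can hinder the journey, possibly by concealing a signal. Both tools affect their subjects simply by being there.

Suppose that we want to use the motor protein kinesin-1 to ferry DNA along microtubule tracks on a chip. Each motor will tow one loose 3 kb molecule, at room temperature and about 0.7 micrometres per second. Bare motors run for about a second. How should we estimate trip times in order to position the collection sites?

The tempting shortcut is to let the unburdened molecule speak for the burdened one, yet a bulky passenger can change its carrier's contacts. Here the passenger is DNA, and the surprise is that trips get longer. It diffuses slowly, probably keeping a detached motor close enough to grab the track again. Bare-motor figures would put the collection sites too near.

Although the drag is negligible, plan provisionally for trips 35–50% longer, and build test tracks that accommodate a doubled mean. Give motor and DNA different colours, time the DNA-bearing runs separately in the chip's own buffer, and position the sites from those measurements.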